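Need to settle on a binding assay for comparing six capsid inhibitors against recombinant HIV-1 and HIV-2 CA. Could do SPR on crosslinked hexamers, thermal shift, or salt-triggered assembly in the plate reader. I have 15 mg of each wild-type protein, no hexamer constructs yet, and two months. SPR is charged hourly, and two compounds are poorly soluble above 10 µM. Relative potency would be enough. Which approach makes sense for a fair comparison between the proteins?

I'd use salt-triggered assembly, with potassium glutamate for both proteins, because HIV-2 CA assembles poorly or not at all in NaCl. That may not hold in every lab, so check both salts in your pilot. The assay works with the protein you have, costs little, and includes the pockets between subunits that many capsid inhibitors bind. It measures functional potency, so report it that way rather than as affinity.

- Match the proteins first. Start with 200 µM CA, 1 M glutamate and 1 mM IP6 in 50 mM HEPES pH 7.0 at 37 °C, then try 25 to 100 µM CA. Choose the lowest CA concentration that works for both, and adjust glutamate to give similar half-times, ideally 10 to 20 minutes.
- Preincubate with compound for 15 minutes at a constant 1% DMSO, add glutamate and IP6 with a multichannel, and read A350 every 30 seconds for an hour or so.
- Budget carefully. A 50 µL half-area well at 40 µM uses about 50 µg, so six compounds at eight doses in three runs take roughly 7.5 mg of each protein. If you need much more CA, use smaller wells or fewer doses.
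- Include DMSO, no-trigger and compound-only wells, plus PF74 as an HIV-1 reference. Check solubility in the final salt, where your two awkward compounds may precipitate below 10 µM.
- Compare rates as well as plateaus, because some inhibitors accelerate assembly. Normalise each protein to its own DMSO control, compare rankings, and repeat any apparent selectivity at one shared salt concentration.

The main limitation is the high CA concentration. Tight binders can all look alike, and the two insoluble compounds will be substoichiometric, so report a flat result as no effect up to the solubility limit.

If either happens, or you need true affinities, move to SPR, which suits potent, poorly soluble compounds. Order HIV-1 A14C/E45C/W184A/M185A now, allowing a month. The aligned HIV-2 equivalent crosslinks poorly, so a matched comparison may have to use unassembled CA for both. Then book time only for unresolved compounds.

Thermal shift is worth an afternoon as a cross-check, but unassembled CA lacks the complete pocket, and shift sizes aren't directly comparable between proteins.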